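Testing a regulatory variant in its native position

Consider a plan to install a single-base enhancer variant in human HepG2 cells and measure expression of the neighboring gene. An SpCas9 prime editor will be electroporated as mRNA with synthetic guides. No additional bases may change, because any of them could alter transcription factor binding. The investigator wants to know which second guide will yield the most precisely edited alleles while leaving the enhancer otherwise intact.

Begin by searching the variant sequence for edit-matching (PE3b) nicking guides at both NGG and NAG PAMs. Conventional searches omit NAG because SpCas9 recognizes it poorly. They may therefore offer only PE3 guides, which also nick unedited DNA and risk indels that could themselves change expression.

Poor recognition does not always make a guide useless. For at least one locus in a mouse cell line, using plasmids and accompanying silent changes, an NAG PE3b guide modestly improves on having no nicking guide and produces very few indels. That benefit has not been established in human cells or without silent changes, so here the guide is simply a candidate.

Electroporate HepG2 cells in triplicate with the NAG candidate, the best NGG guide or a non-targeting guide. Use identical editor, pegRNA and total guide amounts, so that differences reflect the second guide. Sequence the enhancer for precise edits and indels, including untreated cells to establish background.

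For the expression assay, discard conditions with unacceptable indels and adopt the most efficient one remaining. If that is the non-targeting control, omit the nicking guide.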